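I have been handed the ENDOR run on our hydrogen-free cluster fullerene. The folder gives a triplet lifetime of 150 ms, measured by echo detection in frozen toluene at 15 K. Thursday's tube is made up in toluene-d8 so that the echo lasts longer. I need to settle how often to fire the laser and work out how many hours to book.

My 150 ms belongs to a different glass. It means a total decay rate of only 6.7 s⁻¹, and that includes whatever the solvent contributes. If deuteration removes even 1 s⁻¹ or so, I will notice. The cage has no hydrogens, but neighboring C–H vibrations may still take up its energy.

I'll therefore allow about a third extra, rounding up to 1.4 × 150 = 210 ms. That factor rests on thin evidence, so it only gets me started. For a surviving fraction r, I need f ≤ 1/[τ ln(1/r)], which gives about 1 Hz for 1%. I'll book time on that basis.

First thing Thursday, I'll measure the real lifetime at 0.5 Hz, stepping the delay after the flash out to 1.2 s. The early change is loss of spin polarization, so I'll fit it separately. The slow absorptive tail gives τ, provided spin–lattice relaxation is much faster. Then I'll recalculate f and check that halving it leaves both τ and the echo per shot unchanged. The new value goes in the folder labeled "toluene-d8, 15 K."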